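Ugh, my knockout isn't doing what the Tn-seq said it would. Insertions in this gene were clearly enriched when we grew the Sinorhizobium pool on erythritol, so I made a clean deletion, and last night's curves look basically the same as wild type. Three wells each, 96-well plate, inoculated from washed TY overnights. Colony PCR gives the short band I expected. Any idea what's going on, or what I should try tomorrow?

Most likely the advantage is real but too small to see in three wells. A twofold enrichment over six generations needs only about 17% faster growth, and a shorter lag could do it too.

1. The assay may be hiding it. Tomorrow, start precultures matching the screen, then use its exact medium and erythritol concentration, with six or more wells per strain at OD 0.02. Avoid edge wells, and compare lag and rate on a log scale. TY carryover and stored carbon can blur early differences, so include a no-carbon control.

2. The benefit may only appear in competition, for example if the mutant uses something its neighbors release. Mix mutant and wild type 1:1, passage for as many generations as the screen, and score the ratio before and after by qPCR or your colony PCR. This is the most decisive test.

3. The insertions may affect a neighboring gene. Check this today in your existing data. Enrichment in just one orientation or region, or similar scores downstream, suggests polarity or transcription out of the transposon. Only one or two enriched insertions suggests a hitchhiking mutation.

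Your short band is reassuring, though a PCR with internal primers would exclude a surviving copy. If the deletion also ties in competition, isolate an insertion mutant from the enriched pool and test it directly.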